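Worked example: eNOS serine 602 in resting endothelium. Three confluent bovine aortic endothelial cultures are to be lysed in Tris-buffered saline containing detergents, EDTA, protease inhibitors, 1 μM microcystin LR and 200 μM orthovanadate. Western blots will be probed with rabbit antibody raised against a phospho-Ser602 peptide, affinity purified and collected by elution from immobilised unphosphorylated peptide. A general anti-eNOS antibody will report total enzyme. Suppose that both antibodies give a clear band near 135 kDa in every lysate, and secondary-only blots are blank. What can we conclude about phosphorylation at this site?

The general antibody's band near 135 kDa shows that eNOS is present, and the blank secondary-only blots show that the bands depend on the primary antibodies. Microcystin, orthovanadate and EDTA should preserve phosphorylation during lysis. It is tempting, then, to read the other band as phospho-Ser602.

That reading requires an antibody that binds the site only when it carries phosphate, so consider how this one was selected. A rabbit immunised with a phosphopeptide makes a mixture of antibodies. Some need the phosphate, while others recognise the surrounding sequence without it. On a column of unphosphorylated peptide, the phosphate-dependent antibodies flow through and the others bind. Here the bound material was eluted and kept, so the preparation has been selected for its ability to recognise the unphosphorylated sequence.

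This affects essentially the whole reagent. Denatured eNOS on a blot exposes that sequence, and a clear band would be expected even if none of the enzyme were phosphorylated at Ser602. Agreement among three cultures cannot help, because each is probed with the same antibody, and the secondary-only control does not test what the primary recognises.

The remedy is to purify the serum on the phosphopeptide, pass that eluate over the unphosphorylated peptide, and keep the flow-through. A band obtained with this fraction should disappear after lambda phosphatase treatment while total eNOS remains. Treating a duplicate membrane is convenient, since it avoids the inhibitors in the lysate. The phosphopeptide should also compete away the signal, whereas the unphosphorylated peptide should not.

As planned, the blots show that all three cultures contain eNOS, but they do not tell us whether Ser602 is phosphorylated.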